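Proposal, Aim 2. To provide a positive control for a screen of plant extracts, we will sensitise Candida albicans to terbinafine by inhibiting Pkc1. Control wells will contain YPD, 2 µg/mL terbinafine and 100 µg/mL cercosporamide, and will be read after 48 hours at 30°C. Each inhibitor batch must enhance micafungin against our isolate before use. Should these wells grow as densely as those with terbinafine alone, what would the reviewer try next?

Review. A spoiled stock would be most people's first thought, but your micafungin requirement excludes that.

What concerns me is that the inhibitor is qualified beside one drug and then employed beside another. Compounds sharing a well can interfere with each other, so a tool that works in one mixture may do nothing useful in the next, even when its target matters in both. Here the mixture is cercosporamide with terbinafine, and the error runs towards too much growth. You might spend weeks raising the dose, or discard a suitable isolate in the belief that its tolerance doesn't involve Pkc1.

This particular pair can fail at just your doses, although genetically impairing Pkc1 makes cells hypersensitive to terbinafine. Cercosporamide reportedly even protects hypersensitive mutants from the drug. The compounds probably interact in an inactivating way, but that is unproven, and the direct evidence is narrow.

I would build the control on staurosporine, which does enhance terbinafine. Titrate it alone in twofold steps from about 5 to 1,000 ng/mL, and keep the highest dose that leaves about 90% of growth. The precedent is 37.5 ng/mL. Run a terbinafine gradient with and without that dose, including concentrations that alone inhibit by less than half, and adopt as your control the staurosporine and terbinafine combination that separates the two curves most clearly.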